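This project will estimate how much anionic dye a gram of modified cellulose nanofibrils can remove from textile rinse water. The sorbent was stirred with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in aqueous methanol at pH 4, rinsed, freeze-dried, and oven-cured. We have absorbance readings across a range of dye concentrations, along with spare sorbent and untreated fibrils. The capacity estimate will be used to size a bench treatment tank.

The usual analysis fits an isotherm straight away, but that assumes the sorbent kept its silane. Rinsing after a pH 4 reaction can remove nearly all of it, probably because little has condensed. The fitted capacity could therefore describe plain cellulose.

We will first measure the zeta potential of ethanol-washed sorbent and seek alkyl infrared bands near 2850 and 1467 cm⁻¹. If it resembles untreated fibrils, we will remake it at pH 8.

Per dry gram, 83 mL of 42 wt% methanolic silane will be stirred in 333 mL water at pH 8 for two hours. We will add 33 g of 3 wt% fibrils premixed with 133 mL methanol, recheck the pH, and stir unheated for 24 hours. Water washing, freeze-drying, and an hour at 110 °C will follow.

Only material that stays positive after ethanol washing will supply the isotherm. Uptake will equal the concentration decrease times liquid volume divided by sorbent mass. We will also check for aggregates by electron microscopy, since self-condensed silane could contribute to dye binding.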